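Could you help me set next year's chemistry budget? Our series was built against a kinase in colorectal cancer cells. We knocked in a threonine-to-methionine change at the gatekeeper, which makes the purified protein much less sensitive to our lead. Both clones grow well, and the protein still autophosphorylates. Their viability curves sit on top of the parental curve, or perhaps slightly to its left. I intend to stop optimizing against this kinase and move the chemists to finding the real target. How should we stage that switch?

Hold the switch, because these curves cannot yet rule out your kinase. A gatekeeper mutant can lose half its activity while the cells grow normally, apparently by leaning on another kinase. If your lead hits that backup too, the added sensitivity can cancel or reverse the resistance.

1. Measure phosphorylation of a separate substrate by both enzymes, without drug and per amount of enzyme. Autophosphorylation can survive the loss of this activity, and ATP consumption cannot distinguish the two. If methionine weakens the kinase, try other residues and keep the most nearly normal resistant one.

2. List paralogs and coexpressed kinases in the pathway. Assay your series against them, starting with those that have small gatekeepers.

3. Repeat full curves on the parent and both clones. Alongside the lead, plate a selective backup inhibitor and a second target inhibitor that spares the backup and that the mutant enzyme resists. These two are your most useful purchases. Include an unrelated drug to reveal general sensitivity changes.

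4. Calculate R = EC50(mutant)/EC50(parent), with confidence intervals from log ratios across independent experiments. Replicate enough to resolve 1.5-fold shifts.

5. Read the compounds together. Resistance confined to target inhibitors supports on-target action. Hypersensitivity to the lead and the backup inhibitor, but to neither of the others, supports compensation. An R near one with a weak allele settles nothing.

6. If doubt remains, measure substrate phosphorylation in treated cells and see whether restoring full kinase activity removes any hypersensitivity. Unchanged backup mRNA does not exclude compensation.

This explanation rests on pharmacological evidence from one kinase, so test it before budgeting around it. Finding compensation would leave your lead's mechanism open. If a fully active resistant allele preserves substrate phosphorylation in treated cells and still gives no growth protection, you have good reason to move the chemists.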